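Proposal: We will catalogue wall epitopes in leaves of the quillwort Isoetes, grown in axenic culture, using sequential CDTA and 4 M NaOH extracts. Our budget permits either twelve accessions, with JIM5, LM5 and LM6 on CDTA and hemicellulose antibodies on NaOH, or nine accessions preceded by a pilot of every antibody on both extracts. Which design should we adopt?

Review: Algal contamination is the familiar objection with aquatic plants, but axenic culture disposes of it. The weaker point is that the first design borrows its map of which solvent releases what from distant species. Where that map is wrong, a polymer goes unrecorded however many samples are run.

Should quillwort pectin resist CDTA, you would wrongly describe twelve accessions as pectin-poor. I can't say that it does, but the related spikemosses release their pectin epitopes, homogalacturonan included, mainly in NaOH.

Take the second design. Retain JIM5 on the alkali extract despite the expected de-esterification, since it still detects spikemoss homogalacturonan after 4 M NaOH, and add LM19 for unesterified chains. Calculate NaOH / (CDTA + NaOH) for each antibody from unsaturated spots representing equal starting wall mass. Remove a combination from the main survey only if it contributes negligibly throughout the pilot.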